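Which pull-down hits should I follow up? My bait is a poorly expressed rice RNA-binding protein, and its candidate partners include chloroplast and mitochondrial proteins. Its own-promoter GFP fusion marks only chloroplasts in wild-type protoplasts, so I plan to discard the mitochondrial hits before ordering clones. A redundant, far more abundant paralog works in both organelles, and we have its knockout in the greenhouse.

Keep those hits until you have retested the location behind your filter. With the abundant paralog present, even sensitive imaging may miss a mitochondrial pool of your bait. Transfect the own-promoter construct into knockout and wild-type protoplasts side by side, and compare them at equal settings with a mitochondrial stain. Separately, overexpress the fusion in wild type. If both tests label mitochondria, retain those candidates for validation. Trust overexpression alone less, as it can cause mistargeting. Experience with this approach is narrow, so also look for your bait in purified wild-type mitochondria.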